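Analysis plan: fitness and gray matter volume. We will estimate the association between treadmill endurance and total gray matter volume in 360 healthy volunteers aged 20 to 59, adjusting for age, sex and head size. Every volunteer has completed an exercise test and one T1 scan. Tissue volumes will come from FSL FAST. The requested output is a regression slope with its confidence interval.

Because the slope depends on accurate volumes, segmentation will be settled first. Standard MNI priors can make FAST underlabel gray matter even when they only initialize it, and averaging such segmentations retains some of that bias. We will therefore segment every brain without priors, warp the partial volume maps to a template for its age decade, and average each tissue. These averages will be registered to each volunteer as priors for resegmentation (`-A`, `-a`), remaining active through final classification (`-P`). Only volumes from this second pass will enter the regression.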